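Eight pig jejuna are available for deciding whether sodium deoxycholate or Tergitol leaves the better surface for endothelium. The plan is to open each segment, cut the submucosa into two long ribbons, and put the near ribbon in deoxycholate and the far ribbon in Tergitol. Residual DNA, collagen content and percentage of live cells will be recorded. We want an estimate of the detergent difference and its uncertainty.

Consider what produces one reading. The sheet has a smooth and a wrinkled region running alongside each other, so for pig p, region r and treatment t:

Y(p,r,t) = P(p) + R(r) + T(t,r) + error.

Here P is the animal's baseline, R the regional contribution, and T the treatment effect in that region. If treatment A lands on wrinkled tissue (w) and B on smooth (s), the expected difference is:

[T(A,w) − T(B,s)] + [R(w) − R(s)].

Pairing removes P but leaves R, however many pigs are cut this way. That term can reach some forty viability points and outweigh the detergent, while DNA, collagen and histology look alike. R cancels only when both treatments share a region, which dictates the procedure.

1. Remove the serosa, then identify and photograph the regions. Go by appearance, since their relation to the mesenteric border is not established.
2. Cut along the boundary, recording thickness and native DNA to support the labels.
3. Randomly allocate pieces of each region from every pig to both detergents. If you need whole sheets, cut across the gut and sample the regions separately.
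4. Culture for at least seven days, because the first day's leader may fall behind.
5. Calculate d(p,r) = Y(p,r,A) − Y(p,r,B). For each region, report mean(d) ± t × SD(d)/√n, where n counts pigs. With eight, t is 2.365 for a 95% interval.
6. Pool regions only if their differences agree, since T can depend on r. For the same reason, test any mechanics by region, and keep loading directions separate.
7. Check that the ranking holds across pigs and agrees with cell spreading or tube formation.

The regional effect rests on limited culture evidence, and its cause is unknown, so no borrowed value can correct the ribbon design. Estimate your own as smooth minus wrinkled under the same detergent.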